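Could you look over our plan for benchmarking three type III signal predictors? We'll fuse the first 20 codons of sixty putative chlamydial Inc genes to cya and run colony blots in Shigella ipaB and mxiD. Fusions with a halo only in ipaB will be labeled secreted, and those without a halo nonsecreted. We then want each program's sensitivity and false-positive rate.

Fix the reference labels first. Most of your "nonsecreted" group would be secreted in liquid culture, so programs would be penalized for correct predictions. In a set like yours, plates alone can be expected to overlook upward of a third of the positives.

Keep the halo positives, and take every fusion without a halo through exponential liquid culture in both strains. Blot for Cya in the pellet and in supernatant concentrated 25-fold relative to it. For each construct, confirm that CRP is retained, excluding lysis, and that ipaB secretes IpaD.

Label a fusion positive when a clear fraction of what is made appears outside ipaB only. Treat no release, or a trace despite very strong expression, as negative. For marginal bands, rerun with a known substrate that must be secreted, and require ipaB-only release clearly above an equally expressed cytosolic fusion. Withhold labels and repeat wherever expression or controls fail or mxiD releases the fusion.

Then pool the positives from both assays and calculate each program's rates against the revised labels.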